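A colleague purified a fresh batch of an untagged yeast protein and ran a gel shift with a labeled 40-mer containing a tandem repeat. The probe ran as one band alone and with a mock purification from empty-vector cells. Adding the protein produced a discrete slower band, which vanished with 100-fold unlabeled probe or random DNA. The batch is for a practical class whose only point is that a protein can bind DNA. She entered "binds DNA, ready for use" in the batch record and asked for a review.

A hurried write-up could turn those two competition lanes into "binds nonspecifically," which they cannot establish. Abundant competitor can remove a shift despite binding weakly, and an untested strand may be the better target. When a conclusion depends on sequence preference, those possibilities call for direct affinity measurements on both strands, the duplex and scrambled controls.

Her conclusion has no such dependence. The class needs a protein that binds DNA, and her record claims only that. Whether it favors this repeat, prefers the complement or treats them alike, the demonstration works. An affinity panel would change no decision, so the ordinary batch review is the right one.

1. Look at the probe-only lane. It contains one band, so the slower species was not already present in the DNA stock.
2. Look at the mock purification. It gives no shift, which argues against the buffer or routinely carried-over host proteins being responsible. There is no fusion tag to test separately.
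3. Look at the protein lane. A discrete slower band appears when the preparation is added, as expected for a protein-DNA complex. Material stuck in the well would have been harder to interpret.
4. Read the competition lanes. Unlabeled probe removes the shift, as it should if the protein binds the DNA itself and does not depend on the label. Random DNA removes it too, showing that unrelated DNA can bind when supplied in excess. Both observations agree with her entry.
5. File the image with the batch number, protein and probe concentrations, binding buffer and running conditions, so the instructors can reproduce the shift.
6. Aliquot and store the batch as usual, and supply it with the same probe and buffer used in this check.

The entry "binds DNA, ready for use" is approved as written, and the batch can go to the class without further binding measurements.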